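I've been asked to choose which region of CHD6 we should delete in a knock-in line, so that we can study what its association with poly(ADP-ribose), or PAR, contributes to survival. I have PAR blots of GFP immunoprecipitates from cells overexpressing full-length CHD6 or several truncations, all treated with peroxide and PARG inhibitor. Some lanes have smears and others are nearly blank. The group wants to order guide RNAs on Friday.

My choice depends on whether a blank lane really means lost binding. Overexpressed CHD6 strongly suppresses PAR production, and the inhibitor cannot make up for that. Each truncation might retain or lose this effect. A construct could look like the best binder simply because its cells still make polymer, and I could end up deleting the wrong region.

So I need total PAR for every construct against GFP alone, after an hour in 5 µM PARG inhibitor with and without 1 mM peroxide. If induction holds throughout, I can use the existing map.

If any construct suppresses it, I'll give the whole panel the same external supply. I'll rotate 2 mg of unstressed extract with 5 µL of biotin-PAR streptavidin beads for two hours at 4°C, wash, and blot for GFP beside each input. Biotin-only beads and GFP alone should be negative, and GFP-CHD4 must be captured.

I'll nominate a region whose removal abolishes capture, then check recruitment by laser micro-irradiation. That region might still act through a partner protein. The guide order can wait for these results.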